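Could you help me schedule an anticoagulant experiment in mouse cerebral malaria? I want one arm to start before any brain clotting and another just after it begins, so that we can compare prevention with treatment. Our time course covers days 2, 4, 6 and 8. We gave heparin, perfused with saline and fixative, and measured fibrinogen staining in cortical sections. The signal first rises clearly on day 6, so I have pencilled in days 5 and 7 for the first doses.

Establish onset without perfusion before fixing those dates. Early coagula are mobile and short-lived. Heparin suppresses clotting, and flushing probably removes loose material, so day 6 marks stable deposition. Your prevention arm could be starting days after coagulation begins.

1. Run a heparin-free pilot from day 2, including uninfected controls.
2. Inject 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours before imaging. Label plasma with 2% Evans blue, 4 mL/kg intraperitoneally.
3. Under anaesthesia, take two-photon stacks through thinned skull at four to six sites, with recordings lasting 15–45 minutes. Count bright moving aggregates separately from fixed occlusions.
4. Perfuse and stain the same brains. Washout has not been tested directly, but coagula seen only in life will tell you that your sections miss this stage.
5. Start prevention before the first excess over controls, and treatment just after it. If day 2 is positive, look earlier.

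Imaging covers only superficial cortex, so pilot unperfused, immersion-fixed sections if deeper regions matter to your schedule.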